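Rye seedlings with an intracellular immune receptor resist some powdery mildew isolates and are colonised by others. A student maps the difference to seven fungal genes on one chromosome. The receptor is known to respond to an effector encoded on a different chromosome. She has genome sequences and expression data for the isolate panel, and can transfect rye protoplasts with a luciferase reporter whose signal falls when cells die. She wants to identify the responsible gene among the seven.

**Question 1. Why might pairing each gene with the receptor find nothing, even if the map is correct?**

Mapping locates what varies. All isolates may make the recognised effector, the trigger, while colonisers also make an active suppressor. The map then marks the suppressor, which has nothing to inhibit when paired with the receptor. She should first compare the trigger's presence, sequence and expression across isolates. An intact, expressed copy in colonisers points towards suppression.

**Question 2. What should her first experiment contain?**

She clones the trigger and both blocked and colonising alleles of every candidate with any protein or expression difference, leaving off signal peptides. She confirms that receptor plus trigger kills rye protoplasts, lowering receptor DNA if it kills alone. Another species might lack the signalling partners.

On one plate she then runs receptor alone (signal B), receptor plus trigger (D), receptor plus each allele, and, most importantly, receptor plus trigger plus each allele (S). Matching wells without receptor expose toxicity or general effects on luciferase. Trigger dose stays constant, and a neutral construct replaces anything omitted, so that dilution cannot mimic rescue.

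**Question 3. How does she decide which gene is responsible?**

Within each preparation she calculates (S − D)/(B − D), where zero means no rescue and one means full rescue. A suppressor explains the difference if its colonising allele rescues, even partly, its other allele does not, and neither moves the baseline. Receptor-dependent death from only the blocked isolate's allele would instead mean ordinary recognition.

Finally, she checks that the tested alleles predict phenotypes across the panel, treating other variants as untested. Binding or phosphorylation cannot settle the matter, because unrecognised variants can show both. Her conclusion will rest on overexpression and association, leaving the mechanism open. It may also depend on host background, since another receptor could recognise the suppressor.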